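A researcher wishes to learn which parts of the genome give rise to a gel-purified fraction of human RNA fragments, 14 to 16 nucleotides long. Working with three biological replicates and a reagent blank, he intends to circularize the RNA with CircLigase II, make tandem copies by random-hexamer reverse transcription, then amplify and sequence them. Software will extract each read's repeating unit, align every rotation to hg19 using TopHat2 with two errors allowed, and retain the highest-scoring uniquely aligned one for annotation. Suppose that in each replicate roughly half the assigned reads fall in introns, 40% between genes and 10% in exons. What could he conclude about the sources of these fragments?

Let's imagine that the replicates agree and the blank is clean, yet the assigned sources are wrong. Which step could those controls miss? Alignment is the obvious candidate, because it would make the same mistakes in every replicate.

We have about six billion genomic positions, counting both strands. There are roughly 270 million possible 14-mers, one billion 15-mers and four billion 16-mers. A fragment therefore has about 22, 6 or 1.4 exact matches by chance alone. Allowing two mismatches multiplies the candidates roughly a thousandfold, although exact matches will still score highest.

Now we step back to circularization, which erases the fragment's start and end. Tandem copies help correct sequencing errors but add no information about location. Trying all 14 to 16 rotations gives us roughly twenty to three hundred exact chance matches per fragment, each scoring as well as the true source. The uniqueness filter cannot rescue this. The correct rotation will often be discarded for matching several places, while a wrong rotation that happens to match once is kept. Real fragments of multicopy tRNA and rRNA genes are especially likely to be misassigned.

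What would arbitrary placement look like? Very roughly, half the genome is intronic, most of the rest is intergenic and a few percent is exonic. That is close to our result, and the modest exon excess could reflect base composition, annotation or the preference for unique sequence. Misassignment is thus the expected outcome here.

He can conclude essentially nothing about the sources from these percentages. He should run shuffled sequences of matched length and composition through the pipeline, along with simulated fragments of known origin, and will probably get similar proportions. A better experiment would preserve the ends with adapter ligation and first compare reads with small reference sets of tRNA, rRNA and other abundant RNAs, accepting that many fragments this short cannot be assigned to one locus.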